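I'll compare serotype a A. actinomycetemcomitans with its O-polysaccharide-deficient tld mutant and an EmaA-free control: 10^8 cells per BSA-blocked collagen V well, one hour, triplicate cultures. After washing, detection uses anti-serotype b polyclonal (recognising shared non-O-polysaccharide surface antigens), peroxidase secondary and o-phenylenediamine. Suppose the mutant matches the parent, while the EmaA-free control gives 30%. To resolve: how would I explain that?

The simplest explanation is that EmaA in this serotype a strain binds collagen V without needing the O-polysaccharide made through tld.

Removing EmaA lowers the signal to 30%, so roughly 70% of the parent's signal depends on that adhesin. The remainder reflects other adhesins and background. If the tld mutation had disabled EmaA or kept it off the surface, the mutant should have fallen towards that level. The control also shows that the assay can register a loss of binding.

Using an anti-serotype b serum on serotype a cells might seem a problem, but it detects shared antigens outside the O-polysaccharide, which the mutant retains. Losing the sugar could expose those antigens somewhat more. To conceal a complete loss of EmaA function, however, it would have to roughly triple the signal per cell and happen to land on the parental value, which is unlikely.

Record the result as EmaA-dependent collagen V binding that is retained in the O-polysaccharide-deficient mutant. Any tld-dependent sugar on EmaA is dispensable for adhesion under these conditions.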